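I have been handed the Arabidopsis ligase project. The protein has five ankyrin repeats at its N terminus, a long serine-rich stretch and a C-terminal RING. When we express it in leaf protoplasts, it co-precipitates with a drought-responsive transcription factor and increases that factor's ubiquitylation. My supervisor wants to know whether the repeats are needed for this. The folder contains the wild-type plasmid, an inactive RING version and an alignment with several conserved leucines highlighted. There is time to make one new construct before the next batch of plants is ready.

A quick blot of a leucine mutant could declare the repeats essential when the ligase works perfectly well without them. Those leucines are probably buried. Replacing them could leave a misfolded lump that obstructs the rest of the protein, and I would read the empty lane as lost recognition. My one construct should therefore have the repeats removed.

First I will find where the predicted ankyrin fold ends and cut there, taking out all five copies. The whole serine-rich stretch stays. It looks like filler, but disordered regions can carry binding sites, and trimming down to the RING could give me the same false answer. I will also check that the repeats do not form an integral part of another fold. If they do, validated surface substitutions would be the better tool.

Next I will transfect the deletion beside wild type, empty vector and the inactive RING, adjusting DNA until ligase levels are comparable. The last two show what the protoplasts' own ligases contribute. I need two separate readouts: co-immunoprecipitation for binding, and a denaturing pull-down of tagged ubiquitin, blotted for the transcription factor, for modification.

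If both survive, the repeats are dispensable under these conditions. If either disappears, I cannot yet claim a requirement. I would have to try other boundaries and check folding or self-ubiquitylation.

Later I can map binding with the repeats alone and the catalytic core alone, remembering that repeats which bind by themselves may still be unnecessary. Substitutions at exposed contact residues come after that. Should one fail where the deletion works, I will believe the deletion about necessity. A relative that naturally lacks repeats would be a useful cross-check, and any dependence on a substrate modification needs its own experiment.

The evidence for this precaution is limited and mostly qualitative, so the leucine mutant might behave honestly. Running it beside the deletion would tell me. Either way, my conclusion will cover only this substrate with overexpressed ligase.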